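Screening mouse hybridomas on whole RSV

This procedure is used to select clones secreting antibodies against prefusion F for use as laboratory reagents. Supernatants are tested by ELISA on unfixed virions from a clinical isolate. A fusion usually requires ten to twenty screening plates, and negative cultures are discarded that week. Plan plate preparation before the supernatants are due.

1. Keep an untested isolate at a controlled 20 °C during setup. Many isolates are less stable in the refrigerator, where a day can cost much of the prefusion signal and lead you to discard wanted clones.
2. Coat in PBS for one to two hours, block and screen immediately. Prefusion F also decays at 20 °C, and blocked plates should not be chilled either.
3. Give every plate triplicate AM22 wells (P) and palivizumab wells (T). The first reports prefusion F, while the second reports total F and would hide the damage if used alone.
4. Subtract background, compute P/(P + T) and divide by the value for fresh virus. This tracks relative retention and is not the fraction of prefusion molecules.
5. Before preparing plates ahead, test 4 °C against 20 °C at baseline, 12 hours, 24 hours and the proposed duration, including cold purification time. Sensitivity varies, conformational evidence is limited, and the coating conditions above are unvalidated.
6. Permit overnight coating only where retention stays near baseline with adequate T. Otherwise coat on screening day, because discarded clones cannot be retested.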